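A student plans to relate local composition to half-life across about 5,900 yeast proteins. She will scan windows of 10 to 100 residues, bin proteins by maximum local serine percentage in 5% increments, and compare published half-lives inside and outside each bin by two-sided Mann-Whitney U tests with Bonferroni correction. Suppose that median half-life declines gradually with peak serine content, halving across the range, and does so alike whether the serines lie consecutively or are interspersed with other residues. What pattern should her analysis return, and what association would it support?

Each test asks whether the proteins in one bin tend to have longer or shorter half-lives than all the rest. With a gradual decline, low-serine bins should lie above the remainder and high-serine bins below it, while bins near the middle of the distribution should differ little. Peak percentage counts serines regardless of their order within a window, so consecutive and interspersed serines contribute alike, which suits the supposed effect.

One concern is that sparse bins and Bonferroni correction could hide the trend. As a rough estimate, if half-lives have a standard deviation of one log2 unit, a bin of 100 proteins shifted by half a unit gives a z score near 5, enough to survive correction for hundreds of tests. A bin of five proteins would probably fail even with a larger shift. This would cost significance at the extremes without erasing the pattern.

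Another concern is protein length, since longer proteins offer more windows and reach higher maxima by chance. Length could account for the trend only if it were strongly tied to both peak serine and half-life. Chance maxima grow slowly with length, however, and rarely produce strongly serine-rich tracts, so it is more likely a partial contributor. Comparing proteins of similar length would show its share, and the association would exist either way.

The analysis should therefore return progressively lower median half-lives as peak serine rises, about twofold from end to end. Well-populated low bins should be significantly longer-lived than the rest and well-populated high bins significantly shorter-lived, with nonsignificant results near the crossover and in the sparsest bins. The pattern should recur across window sizes, shifting to lower percentages as windows lengthen. It would support a graded association between local serine enrichment and shorter half-life, without establishing that serine causes degradation. Showing that uninterrupted runs are unnecessary would take a simple repeat of the analysis with run-containing proteins excluded.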